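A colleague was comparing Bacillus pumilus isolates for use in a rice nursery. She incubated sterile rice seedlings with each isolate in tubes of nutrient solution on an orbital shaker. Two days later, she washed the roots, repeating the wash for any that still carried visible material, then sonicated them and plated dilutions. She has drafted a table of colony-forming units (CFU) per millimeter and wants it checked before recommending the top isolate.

The table cannot yet support a recommendation, chiefly because of the repeated washes. The visible material may have been root biofilm, which in aggregating Bacillus can be wider than the root and easily dislodged. The most heavily colonized plants may thus have received the harshest treatment. Sonication came too late to help, as the detached cells were already in the waste.

She should repeat the work with two batches of six or more comparable seedlings per isolate and a few for imaging. After 48 hours of colonization, all should receive the same two slow dips in fresh medium, regardless of appearance. Pictures taken before and after will show which isolates lose material.

The first batch provides direct counts. The second answers the question her design missed, which is how well each isolate colonizes another plant. She should move each intact seedling into fresh medium with a sterile companion, note which is which, and add nothing else. After 48 hours at roughly 90 rpm, she should dip and harvest the companion's root.

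Each harvested root should be measured and sonicated in 1 mL of saline until counts plateau, with a microscope check for remaining aggregates or chains. Dilution plates then give CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

She should order the isolates by mean log CFU/mm in each assay. If the orders match, she has her candidate. If they differ and the pictures reveal extensive sloughing, the direct figures are lower limits and the companions deserve more weight. Companion counts are also reduced by rinsing, and they combine the donor's load with dispersal, attachment and growth. Labeled finalists, if available, can be checked in one-to-one competition with a common reference.

This advice derives from a single hydroponic Bacillus lineage, so her pictures must establish whether it applies on rice. Persistence and benefit in nursery soil still require pot tests.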